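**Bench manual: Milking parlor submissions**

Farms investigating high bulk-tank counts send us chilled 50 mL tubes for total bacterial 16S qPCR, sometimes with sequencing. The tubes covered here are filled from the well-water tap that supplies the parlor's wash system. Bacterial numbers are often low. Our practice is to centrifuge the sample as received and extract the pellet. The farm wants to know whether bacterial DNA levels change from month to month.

Centrifuge these samples as received. Raw milk headed for proteinase K and DNase host depletion needs EDTA before its first spin, because casein otherwise clots with the cells, and brief treatment afterward gives a weaker signal. These tubes hold supply water, collected before any contact with milk. There is no casein to disperse, so the routine procedure applies.

1. **Set up a blank.** Fill a matching tube with DNA-free water and carry it through every step, because reagents can contribute much of the signal in sparse samples.
2. **Mix and measure 45 mL.** Cells settle in transit, and a fixed volume makes monthly results easier to compare.
3. **Spin at 13,000 × g for 20 minutes at 4 °C.** Use suitably rated tubes and mark the outward side, since the pellet may be invisible.
4. **Concentrate the cells.** Leave 1 mL, resuspend, transfer to a microtube, and spin at 16,000 × g for one minute. Keep the bottom 100 µL to avoid drawing off cells.
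5. **Proceed to lysis.** Well water needs no host depletion. Give lysozyme and mutanolysin 30 minutes, give proteinase K a further 30, and bead-beat, so that tough cells are represented.
6. **Purify on a column.** Always elute in the same volume, because it enters the calculation.
7. **Run qPCR with standards and a tenfold template dilution.** At full efficiency, dilution should add about 3.3 cycles. A much smaller shift suggests inhibition, provided both reactions remain clear of background.
8. **Report copies per mL.** Multiply copies per reaction by elution volume over template volume, then divide by 45. If the sample resembles the blank, request a larger volume for membrane filtration.
9. **Sequence only samples above background.** Keep cycle numbers modest and pool replicate reactions, because heavy amplification skews proportions.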